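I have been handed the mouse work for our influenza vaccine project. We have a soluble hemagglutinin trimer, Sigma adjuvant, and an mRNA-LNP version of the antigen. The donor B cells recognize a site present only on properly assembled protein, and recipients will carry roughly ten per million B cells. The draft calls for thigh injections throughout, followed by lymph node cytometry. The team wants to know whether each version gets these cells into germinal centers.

What would I conclude if the protein group came back empty? Very little, under this draft. Soluble HIV Env apex trimer in this adjuvant can look inactive intramuscularly even though the same amount primes intraperitoneally. Perhaps it loses its structure, but that is untested. The evidence is narrow and may not extend to hemagglutinin, so I will pilot both routes. My main test of the protein will be intraperitoneal, with the thigh group retained as a route control.

I will immunize 24 hours after transfer and use spare recipients to confirm the precursor frequency in spleen. Each protein dose needs 10 μg in 100 μL of PBS plus 100 μL of adjuvant, mixed for at least 25 minutes. All 200 μL goes into the lower right abdomen through a 26–27G needle at about 30°. The mRNA mice get 10 μg in 100 μL total across the thigh muscles. The route controls get 10 μg of protein, and I must check both intramuscular groups against our approved volumes.

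The tissue has to follow the injection, so I will take spleens from intraperitoneal mice and inguinal nodes from the others. Day 8 will show early protein priming, day 13 will be the main comparison, and day 42 will show persistence. I will express donor cells as a percentage of germinal center B cells and require that they bind the antigen probe but not its epitope-knockout partner.

Host germinal centers will not reassure me that the epitope survived. Before calling anything negative, I want epitope-specific serum IgG measured and an intraperitoneal positive control at about 100 precursors per million. Even intraperitoneal protein may do poorly with low-affinity cells or at one per million.

If mRNA comes out ahead, I will describe it as the stronger regimen, since route, tissue, effective dose, and membrane anchoring all differ. A failure in mouse muscle would not predict failure in primates.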